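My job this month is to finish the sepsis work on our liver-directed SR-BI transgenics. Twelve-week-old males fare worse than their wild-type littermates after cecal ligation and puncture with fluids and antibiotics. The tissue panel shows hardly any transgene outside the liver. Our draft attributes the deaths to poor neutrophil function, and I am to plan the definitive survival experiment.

The neutrophil claim has to wait. These livers may divert the HDL cholesterol that adrenals store, leaving too little for corticosterone production, whatever the tissue panel says.

I will stain adrenal cryosections with Oil Red O and a counterstain, at baseline and 24 hours, using about five mice per group, and express droplets as a percentage of cortical area. Septic corticosterone needs about eight per genotype.

The essential change is giving both genotypes steroid and vehicle arms. Immediately after surgery, I will inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide, then give half doses daily for four more days. Fifteen to twenty per arm may reveal a large rescue, but testing an interaction takes more.

Rescue means that treated transgenics outlive vehicle transgenics. Merely matching treated littermates could mean I harmed the littermates. Support for this regimen is slim, and steroids also dampen inflammation directly, so my lipid and hormone results must agree before I credit the adrenals.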